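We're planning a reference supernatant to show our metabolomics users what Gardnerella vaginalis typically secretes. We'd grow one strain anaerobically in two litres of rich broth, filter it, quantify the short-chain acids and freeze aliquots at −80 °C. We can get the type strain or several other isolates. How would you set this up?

Start with the choice of strain, because one stock will define normal for everyone else. Even standard stocks hide genetic accidents, which pass into every conclusion based on them. One wheat line used for mapping retains DNA it supposedly lacks, possibly on another chromosome, and so puts markers in the wrong place.

A defective donor would similarly make a normal product look foreign to the species. The type strain, ATCC 14018, would do this with formate. It secretes none detectably, probably because its pyruvate formate-lyase gene has a premature stop, whereas UPII 315-A and other Gardnerella are producers.

I'd use UPII 315-A. Check that its reading frames are complete for every acid you'll report, then measure secretion in three small 48-hour cultures, subtracting uninoculated broth. Scale up once formate and the other expected acids appear.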